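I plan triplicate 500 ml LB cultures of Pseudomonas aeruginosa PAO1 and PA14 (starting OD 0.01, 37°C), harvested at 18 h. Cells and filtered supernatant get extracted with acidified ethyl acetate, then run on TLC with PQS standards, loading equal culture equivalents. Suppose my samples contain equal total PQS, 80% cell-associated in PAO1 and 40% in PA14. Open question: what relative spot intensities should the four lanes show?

Acidified ethyl acetate extracts hydrophobic PQS from both cells and supernatant, including PQS in membrane vesicles that pass the filter. On TLC, its fluorescence under UV is roughly proportional to the amount loaded, within the linear range of the standards. Because each lane represents the same amount of culture and the totals are equal, the spots should follow the partitioning directly.

Taking each strain's total as 100, expect approximately 80 for PAO1 cells, 20 for PAO1 supernatant, 40 for PA14 cells and 60 for PA14 supernatant, or 4:1:2:3. The PAO1 cell spot should be twice as intense as PA14's, and the PA14 supernatant spot three times as intense as PAO1's.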